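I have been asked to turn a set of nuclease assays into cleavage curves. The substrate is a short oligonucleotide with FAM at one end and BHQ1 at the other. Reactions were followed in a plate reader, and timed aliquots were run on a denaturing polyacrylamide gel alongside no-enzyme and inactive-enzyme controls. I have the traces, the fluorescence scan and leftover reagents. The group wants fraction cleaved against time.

What I need above all is the brightness per mole of product relative to intact probe in the gel, which I will call f. It is tempting to borrow the plate reader's fold increase or calculate it from FRET distances. But BHQ1 can lose most of its quenching during denaturing PAGE, leaving intact probe more than half as bright as product. A sevenfold correction would then make a half-cleaved sample read about 20%. Skipping correction errs less, giving a little over 60%.

1. I will locate intact probe from the controls and identify product by mobility, using a scan taken before staining. A bright control band does not by itself mean bad probe. Quenching gets tested separately in solution.

2. I will run equimolar intact and fully cleaved standards under the same gel conditions, subtract background, and divide product intensity by intact intensity to get f.

3. If I cannot make a complete digest, I will use an equally loaded, single-turnover time course in buffer. Provided it is first order, I can fit product and substrate with one shared k: P(t) = Pmax × (1 − exp(−kt)) and S(t) = C + (S0 − C) × exp(−kt). S0 is the starting substrate signal, C is its plateau, and f = Pmax/(S0 − C).

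4. Each aliquot's fraction cleaved is then P/(P + f × S).

5. I will check that P + f × S stays constant across equally loaded lanes. A rise with cleavage means f is too small. A fall means it is too large or material is being lost.

6. I will subtract the inactive control from each trace and scale it to the gel fraction at a known time, since the reaction may be incomplete. Gel and solution rates in the same buffer should be comparable.

Chemical modification of BHQ1 is the likely cause, but that is unproven and the evidence on the loss's size is narrow. I need my own f for this probe and protocol.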